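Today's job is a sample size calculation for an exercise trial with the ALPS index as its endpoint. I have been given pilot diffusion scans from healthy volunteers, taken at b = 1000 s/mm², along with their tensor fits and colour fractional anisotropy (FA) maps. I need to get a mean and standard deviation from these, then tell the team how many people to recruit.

Even pure blue or green voxels with ordinary FA can hide left–right fibres, which push ALPS up by differing amounts between people. Both my inputs could therefore be too high. I'll black out the colour map where the middle eigenvalue exceeds 1.8 times the smallest, test that empirical cutoff against known crossings, and keep my projection and association regions entirely within surviving voxels. Masking could also trim real signal, so I'll show the team a second calculation from independent, unmasked placements. The trial must use whichever procedure we power it for.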